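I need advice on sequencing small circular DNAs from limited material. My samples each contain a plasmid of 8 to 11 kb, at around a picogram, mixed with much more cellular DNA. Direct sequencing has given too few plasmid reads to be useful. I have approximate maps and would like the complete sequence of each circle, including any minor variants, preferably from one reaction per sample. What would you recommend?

On a circle, two primers that face each other define two products: the short stretch they span, and that stretch plus one complete lap. With PrimeSTAR GXL, the short one does not crowd out the long one, which forms only slightly less efficiently than an outward-primed product.

This matters because the usual outward-facing pair overwrites about 50 bases with oligo sequence. The extra lap gives you a second, internal copy of each binding site.

1. Choose inward-facing primers in unique sequence, with 5′ ends about 130 bp apart and roughly 85 bp between their 3′ ends. Their sites must not overlap.
2. Prepare 10 µL reactions containing GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM of each primer and at most a few nanograms of DNA. Run an outward-facing pair separately as a control.
3. Denature at 98°C for 30 seconds. Cycle 30 times through 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.
4. Expect two bands on 0.7% agarose and purify the larger. If it is faint, titrate the template and lengthen the extension.
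5. Sequence it, assemble de novo and merge the duplicated ends. Trim terminal primer sequence, and determine each binding site only from reads that continue past that primer's 5′ end.
6. Map the reads back, and examine sudden depth changes outside the overlap for deletions.
7. Set your minor-variant threshold with a clonal control. A 0.5% cutoff is reasonable if errors stay below 0.3% using bases above Q30.

Detection of variants beneath the primers follows from the geometry but has not been directly tested. The short product might also carry oligo sequence into internal copies, so verify mixed calls there with primers placed elsewhere. The mechanism is unknown, and you should try any other enzyme, spacing or larger circle on a known template first. Finally, tandem repeats give the long band too, so it cannot prove circularity.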